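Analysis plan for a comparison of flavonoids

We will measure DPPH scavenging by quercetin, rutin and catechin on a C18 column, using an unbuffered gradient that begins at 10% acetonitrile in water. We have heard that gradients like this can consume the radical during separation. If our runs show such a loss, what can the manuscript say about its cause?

Water-rich eluent causes radical loss in these separations: as the start becomes more aqueous, the DPPH peak shrinks and DPPH-H grows. The extent varies, and even a 1 mM peak can be lost entirely.

To support that attribution, we will run fresh DPPH alone under our gradient and isocratic 60% acetonitrile, without acetic acid and at equal concentration, flow and volume. If the gradient yields less radical at 517 nm and more DPPH-H at 330 nm, we will state that it converts the radical. We will mention water-promoted recombination and trace reductants only as possible mechanisms, which this comparison cannot distinguish. Loss without extra DPPH-H will be described as suggesting other products, poor solubility or adsorption.

Given conversion, we will plot the radical/DPPH-H area ratio across 0.5–2.5 mM and exclude detector saturation. We will write that a plateau probably reflects excess DPPH overwhelming a limited loss. We will first try a final concentration on it, such as 2.5 mM for an onset at 2 mM, repeat the comparison, and report inhibition against a same-gradient DPPH-only control.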